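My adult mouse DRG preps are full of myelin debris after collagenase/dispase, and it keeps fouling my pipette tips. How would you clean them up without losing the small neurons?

I'd spin them through a 15% BSA cushion, which removes most of the myelin and generally retains small neurons well.

After trituration, pass the suspension through a prewetted 70 or 100 µm strainer and rinse it through. Gently layer 1 to 2 mL over 3 mL of 15% BSA in medium in a 15 mL tube. Spin at about 300 g for 10 minutes at room temperature, with slow acceleration and the brake off. The neurons pellet while myelin collects at the interface. Remove that band first, then the rest from the top down, leaving about 100 µL because the pellet is easy to lose. Resuspend with a fresh tip, wash once in medium at 200 g for 5 minutes, and plate.

You'll have less debris to begin with if you trim the roots and nerve stumps close to each ganglion, since they supply much of the myelin. Keep trituration to roughly ten gentle passes per fire-polished pipette, and precoat pipettes and tubes with BSA so the cells don't stick.

Plate in a 30 to 50 µL drop on poly-D-lysine and laminin, allow one to two hours for attachment in a humidified incubator, then gently add medium and exchange it to remove floating debris. At the rig, perfuse for a few minutes before patching and keep positive pressure on the pipette as it enters the bath.

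If the prep is still dirty, try 12.5% Percoll layered over 28%, at about 1,300 g for 10 minutes. It tends to be cleaner but can cost you cells, so it suits pooled ganglia better. With only two or three ganglia, I'd skip the gradient and rely on trimming and rinsing.

The first time, keep the discarded layers, dilute and spin them, and plate the pellet separately. If you find many small neurons there, drop to 10% BSA or spin a few minutes longer.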